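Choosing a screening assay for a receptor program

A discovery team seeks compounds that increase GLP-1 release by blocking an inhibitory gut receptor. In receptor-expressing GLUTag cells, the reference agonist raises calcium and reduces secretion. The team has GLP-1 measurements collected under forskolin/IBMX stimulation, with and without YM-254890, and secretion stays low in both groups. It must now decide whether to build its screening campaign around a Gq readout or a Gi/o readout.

The screen should follow the pathway that controls secretion, and these measurements cannot identify it. YM suppresses forskolin/IBMX-stimulated release on its own, even at 100 nM. It may thus relieve the receptor's inhibition while substituting its own, leading the team to discard Gq mistakenly. The pathway must first be assigned under a stimulus that YM spares.

1. Change the stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA). This is the decisive step. PMA activates protein kinase C downstream of Gq and roughly quadruples release during two hours in 1 mM glucose.
2. Set the inhibitor dose using agonist-evoked calcium flux. Begin near 100 nM, pretreat for 15–30 minutes, and adopt the lowest concentration giving near-maximal block. Calcium responses to 15 mM KCl should remain normal.
3. Collect basal, PMA-only and PMA-plus-agonist samples from receptor-bearing and control cells, with and without YM. Establish that the PMA-only response is intact before reading further.
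4. Verify that inhibition is measurable. PMA can leave agonist effects small and erase constitutive ones. If necessary, pilot 50 mM KCl, which largely escapes suppression but is less well characterized. Conclusions resting solely on forskolin/IBMX remain provisional until confirmed genetically.
5. Calculate effect = 100 × (A/S − 1), where A is release with stimulus and agonist and S is release with stimulus alone under the same pretreatment. Compare independent experiments and examine raw values, because ratios cannot fully correct severe suppression.
6. Examine Gi/o with overnight pertussis toxin at 100 ng/mL, using 1 µM somatostatin as the control inhibitor of release. Forskolin/IBMX is acceptable in this arm.

Inhibition relieved by YM supports a Gq screen, while relief by pertussis toxin supports a Gi/o screen. Hits still require a secretion assay, since calcium and even cAMP can rise while release falls. The stimulus recommendation derives from one line and one inhibitor, so any other pairing requires its own stimulus-only check.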